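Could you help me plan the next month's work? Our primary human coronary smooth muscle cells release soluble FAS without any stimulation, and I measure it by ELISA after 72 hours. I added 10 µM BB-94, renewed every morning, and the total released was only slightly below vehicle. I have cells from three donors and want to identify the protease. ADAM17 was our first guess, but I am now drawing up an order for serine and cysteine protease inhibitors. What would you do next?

Knock down ADAM17 stably before you change candidates. BB-94 can spare most constitutive shedding over several days even when that shedding depends on ADAM17, and daily dosing does not guarantee otherwise. The evidence is narrow and the cause unknown, so let depletion decide in your cells.

Use two independent lentiviral shRNAs alongside non-targeting, empty-vector and untransduced controls. Allow 48 hours each for expression, puromycin selection and recovery. Then condition fresh medium for 72 hours, blotting for ADAM17 at both ends. Divide soluble FAS by cell number and calculate the reduction as 1 − (knockdown ÷ non-targeting control). Run at least three biological replicates, using at least two donors.

In parallel, compare adenoviral TIMP-1, TIMP-2 and TIMP-3 with empty virus. Suppression by TIMP-3 alone supports ADAM17. Titrate the virus and measure caspase-3, because TIMP-3 can kill these cells.

If both shRNAs lower release, keep ADAM17, although direct cleavage remains unproven. Drop it only if strong depletion leaves release unchanged, with a confidence interval excluding a meaningful fall.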